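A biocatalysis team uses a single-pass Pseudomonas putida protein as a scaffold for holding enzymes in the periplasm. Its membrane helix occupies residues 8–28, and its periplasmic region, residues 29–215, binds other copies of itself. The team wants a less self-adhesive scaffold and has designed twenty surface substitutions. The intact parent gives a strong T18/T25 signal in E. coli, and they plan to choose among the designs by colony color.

Colony color records that two cyclase fragments met, whatever brought them together. Anchored scaffolds have three possible routes to such meetings: direct binding, frequent encounters within the membrane, and attachment to a shared periplasmic partner. As a bookkeeping model,

signal = the smaller of (direct + crowding + bridging) and the reporter's ceiling.

The designs target the first term. If the other terms keep the sum above the ceiling, a successful design looks exactly like its parent and gets discarded. Their actual contributions are unknown, but one change addresses both. Deleting the anchor ends membrane confinement, and withholding a signal peptide leaves the domain in the cytoplasm, away from periplasmic partners.

The rest follows from protecting the direct term. The interface must survive, so retain all of residues 29–215 and attach each tag at the N-terminus. The domain must fold and bind unaided, which excludes proteins needing periplasmic disulfides, periplasmic cofactors or transmembrane contacts. The final scaffold will carry the substitution in every copy, so mutate both fusions.

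A decrease needs a baseline. Grow spots overnight at 30°C with X-gal at 40 µg/mL and IPTG at 100 µM, and proceed only if the parent domain is much bluer than empty vectors. Otherwise, use full-length crosslinking. Select pale designs whose fusions remain intact on immunoblots, even if parallel anchored versions show no change.

Finally, a model backed by plate observations on just one protein needs an independent test. For several pale and blue designs, engineer a lone interface cysteine into the otherwise cysteine-free, intact scaffold, within about 8 Å of its counterpart. Prepare a distant-site control and verify unchanged phenotypes. Expose cells to 200 µM bismaleimidoethane on ice for 15 minutes, quench, and compare dimer bands with the parent's. A decrease indicates either separation or altered geometry. Whether the scaffold still supports catalysis must be measured directly.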